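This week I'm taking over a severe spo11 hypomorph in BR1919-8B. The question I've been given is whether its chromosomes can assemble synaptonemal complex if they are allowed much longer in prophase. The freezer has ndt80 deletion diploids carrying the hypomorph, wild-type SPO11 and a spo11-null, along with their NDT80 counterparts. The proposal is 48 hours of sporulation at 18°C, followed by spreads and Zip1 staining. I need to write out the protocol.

I would avoid this arrest if I were comparing how alleles normally synapse. Under these conditions, some severe hypomorphs go from rare, partial synaptonemal complex (SC) to at least some SC in nearly every prophase nucleus. In practice others respond little, so arrest can distort an allelic series.

My question, though, is whether this mutant can synapse with more time. The longer prophase is the treatment, and any rescue is the result I'm looking for. The ndt80 deletion is the right tool, and 48 hours at 18°C in this background is where the effect is established.

1. I'll sporulate replicate cultures of the three ndt80 diploids at 18°C, holding the temperature steady because many spo11 alleles are cold sensitive.
2. I'll run the NDT80 counterparts alongside and harvest them at 30 hours, near peak SC, to show what happens without extra time.
3. At 48 hours I'll harvest the arrested cultures and check with a DNA stain that the cells haven't divided.
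4. I'll spread the chromosomes and stain for Zip1, with Red1 to identify prophase nuclei.
5. I'll score at least 100 Red1-positive nuclei per strain. Zero or one Zip1 line is no SC, two or more is partial SC, and lines throughout are full SC.
6. I'll confirm that wild type forms full SC and the null does not, both with and without arrest.

A large gain in the hypomorph will mean that it can synapse given time, without telling me how. A small gain could just reflect fewer early-prophase nuclei, and no gain will mean that this much time doesn't help it.

I'll go ahead with the arrest as proposed and report the scores as synapsis after extended prophase.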